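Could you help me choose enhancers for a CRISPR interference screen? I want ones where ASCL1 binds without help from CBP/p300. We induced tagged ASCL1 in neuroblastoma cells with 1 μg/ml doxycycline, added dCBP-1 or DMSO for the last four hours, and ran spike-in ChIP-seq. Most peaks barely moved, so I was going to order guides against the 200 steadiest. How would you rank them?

Hold the order until you have compared nuclear tagged ASCL1 between arms by quantitative immunoblot, using your original timing. The degrader can boost an inducible transgene within hours, so your steadiest peaks might contain weakened binding offset by more protein. Spike-ins cannot remove that effect. The boost is known from just one line and may not occur in yours. If levels match, rank your existing data. Otherwise, adjust doxycycline in the degrader arm until ASCL1 equals the control, repeat ChIP with abundance and depletion verified, and choose enhancers that still hold steady.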